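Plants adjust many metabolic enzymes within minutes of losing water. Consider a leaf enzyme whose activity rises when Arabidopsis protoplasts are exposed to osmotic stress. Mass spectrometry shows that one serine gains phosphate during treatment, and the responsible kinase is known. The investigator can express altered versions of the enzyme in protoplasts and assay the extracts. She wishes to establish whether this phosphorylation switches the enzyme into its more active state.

Make both an alanine and a glutamine substitution, and choose between them by measuring activity at rest. Neither residue accepts the phosphate, but either might damage the enzyme. Relying on alanine alone is risky because a dead enzyme fails to respond whether or not phosphorylation matters.

Glutamine is larger than serine, although it is likewise polar and uncharged. It is the preferred replacement at Ser-505 of mammalian phospholipase D1, where it preserves the basal activity that alanine reportedly abolishes. The evidence is confined to that site and the cause is unknown, so a plant enzyme needs its own test.

First, assay unstressed protoplasts carrying each mutant (M), wild type (W) or empty vector (V), with the constructs expressed equally. The fraction of basal activity retained is (M − V)/(W − V). The subtraction removes the plant's own enzyme from the estimate. If that background overwhelms the signal, silence the endogenous gene and express constructs resistant to silencing.

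Second, choose a substitution whose fraction is near one, given the variation among replicates, and reject any near zero. Decide before looking at stressed samples. Alanine is perfectly suitable if it passes. If neither passes, these mutants cannot isolate the effect of phosphorylation. The rule also does not apply where resting activity itself needs the phosphate, since every non-phosphorylatable residue should then lower it.

Third, assay the chosen mutant and wild type with and without stress, reporting absolute activities alongside fold changes. A normal baseline with a lost response supports the hypothesis, provided the kinase still activates and phosphorylation of the mutant falls.

Finally, add two controls. A catalytically inactive enzyme shows what complete loss of function does to downstream readouts, and the chosen mutant should instead resemble wild type at rest. A glutamate substitution may imitate the phosphate and raise activity without stress, although such mimicry does not always work.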